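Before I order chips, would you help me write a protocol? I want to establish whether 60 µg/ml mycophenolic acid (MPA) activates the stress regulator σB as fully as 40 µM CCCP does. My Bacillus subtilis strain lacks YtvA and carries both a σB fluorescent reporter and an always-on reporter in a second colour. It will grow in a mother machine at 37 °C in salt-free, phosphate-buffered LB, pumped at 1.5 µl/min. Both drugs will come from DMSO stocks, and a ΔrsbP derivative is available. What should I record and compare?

The natural first attempt is to compare both lanes an hour after switching, but that would miss most of the MPA response. In your strain and device, MPA raises the reporter about tenfold more slowly than CCCP, reaching half-maximum in about three hours and staying high. CCCP gets halfway within half an hour and is transient. The likely reason, though unproven, is that MPA works indirectly by depleting guanine nucleotides. Set your schedule with one pilot.

1. Run dye through the tubing and measure the delay, which can approach an hour at your flow rate. Count all times from drug arrival.
2. Grow the cells without stressor for 10–12 hours to establish exponential growth, and record a baseline.
3. Deliver MPA, CCCP and matched DMSO in parallel. Image both colours every ten minutes for at least ten hours, and record cell elongation.
4. Remove dying or crowded lineages. This clears spurious single-cell peaks while barely changing the averages.
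5. Plot the population averages and score CCCP at its early peak. If neither drug gives a response, check dose and delivery.
6. Find where the MPA curve flattens. Six to eight hours is a starting guess, so keep recording if it is still climbing. As a first scoring rule, try averaging four to six frames once (signal − baseline)/(maximum − baseline) stays above 0.9. If your curve peaks early instead, score that peak.
7. If growth slows or the always-on signal rises, correct for reduced dilution by growth, since slower-growing cells can accumulate fluorescent protein without making it any faster. Also test your ΔrsbP strain, which lacks energy-stress signalling to σB. Any rise that remains there has another source.

Repeat the pilot if you change the dose, strain, medium or device. For your present conditions, fix the two windows from this run and compare the MPA plateau with the CCCP peak, each above its own baseline.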